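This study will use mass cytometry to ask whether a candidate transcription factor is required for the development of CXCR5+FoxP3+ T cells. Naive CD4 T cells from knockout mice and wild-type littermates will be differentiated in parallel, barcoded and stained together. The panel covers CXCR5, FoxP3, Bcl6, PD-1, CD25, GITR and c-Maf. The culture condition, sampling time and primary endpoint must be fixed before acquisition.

The primary endpoint will be the double-positive fraction of live CD4 cells on day 3.5, compared between genotypes with each mouse as one replicate.

The primary condition will contain only TGF-β, anti-IFN-γ and anti-IL-4, supplied at seeding. TGF-β induces both markers when endogenous IL-2 is left undisturbed. Conventional follicular additives would obscure a genotype effect, because IL-6/IL-21 and anti-IL-2 deplete newly induced FoxP3 even in wild-type cells. The tolerance of mouse-derived Tregs for IL-6/IL-21 does not extend to these cultures. Added IL-2 would instead suppress CXCR5.

Cells will remain in flat-bottom 96-well plates at 4×10⁴ per 200 µL complete RPMI, on anti-CD3 and anti-CD28 coated at 2 µg/mL each. Titration will begin at 5 ng/mL TGF-β and 10 µg/mL per blocking antibody.

Gates will be anchored on TGF-β-free, IL-2-supplemented and IL-6/IL-21 controls. Early double-positives in the last are transient and will not count as differentiation. A wild-type pilot will check the anticipated yield of roughly 40% or more, which derives from one laboratory.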